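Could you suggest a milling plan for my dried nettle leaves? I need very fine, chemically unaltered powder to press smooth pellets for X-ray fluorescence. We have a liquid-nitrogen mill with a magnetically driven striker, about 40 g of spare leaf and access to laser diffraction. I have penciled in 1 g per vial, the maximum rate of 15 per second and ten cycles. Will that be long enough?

Running flat out and adjusting only the time assumes that faster means finer. In these mills, a moderate rate can give particles about half the size, an advantage that longer grinding at maximum may never recover.

Try your 1 g loads at 8, 10, 12 and 15 per second, giving each four 3-minute cycles. Take the rate with the lowest surface-weighted mean diameter, then find the shortest time at which size levels out. The evidence comes from dried root in one mill, so repeat the best and neighboring rates with fresh nettle.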